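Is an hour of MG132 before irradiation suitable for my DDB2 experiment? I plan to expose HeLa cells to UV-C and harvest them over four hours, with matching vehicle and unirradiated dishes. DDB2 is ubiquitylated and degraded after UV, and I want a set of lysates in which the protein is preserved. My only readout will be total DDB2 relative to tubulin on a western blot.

Your readout is total DDB2, so all you need from MG132 is to prevent degradation, and pretreatment suits that purpose. Trouble arises when people measure the ubiquitylation triggered by UV, which prior proteasome or p97 inhibition can suppress. Reports on that differ between labs, so anyone measuring conjugates should compare drug and vehicle, with and without UV, and omit the drug if induction drops. Your experiment makes no claim about how much ubiquitin gets attached. Add the MG132 an hour ahead and collect your time course as planned.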